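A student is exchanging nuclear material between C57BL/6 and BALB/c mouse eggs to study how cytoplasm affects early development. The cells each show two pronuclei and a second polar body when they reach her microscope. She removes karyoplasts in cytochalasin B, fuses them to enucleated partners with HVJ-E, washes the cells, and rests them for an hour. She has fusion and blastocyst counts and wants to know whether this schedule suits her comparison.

Start from how a blastocyst arises. An egg waits at metaphase II until a calcium rise releases it. Spindle transfer can trigger that release, so resting before sperm injection can let meiosis resume without sperm. It follows that injecting first may help, although laboratories report mixed results and each should compare both orders.

Here, two pronuclei and a second polar body show that fertilization and meiosis preceded manipulation. No arrest remains to be broken. Keep the schedule, divide blastocysts by fused zygotes, and check each combination against transfers within the same strain.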